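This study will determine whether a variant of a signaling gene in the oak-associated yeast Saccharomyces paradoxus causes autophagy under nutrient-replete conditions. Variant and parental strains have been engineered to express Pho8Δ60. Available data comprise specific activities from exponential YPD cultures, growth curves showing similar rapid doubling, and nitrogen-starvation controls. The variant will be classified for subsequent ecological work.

The primary comparison will use cultures whose division has been arrested with 200 mM hydroxyurea. Proliferation dilutes activated reporter and can conceal real induction against assay background. Neither equivalent doubling times nor successful starvation controls exclude this possibility, so a null result from growing cultures alone will be recorded as inconclusive.

At least three independent log-phase cultures per genotype will be split at OD600 0.3 into treated and untreated arms. The endpoint will be the change in activity per milligram of protein from baseline to four and eight hours. We will estimate the difference between treated genotypes, with its confidence interval.

Induction will be declared only if variant activity increases over time, parental activity remains stable, and Sch9 phosphorylation indicates continuing TORC1 function. A parental increase will be classed as confounding by the drug. Flat activity in both arrested strains will count as evidence against induction.

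The procedure has limited support, all from S. cerevisiae, so OD monitoring and microscopy will first verify arrest in this species. Residual mass gain precludes reporting absolute flux.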